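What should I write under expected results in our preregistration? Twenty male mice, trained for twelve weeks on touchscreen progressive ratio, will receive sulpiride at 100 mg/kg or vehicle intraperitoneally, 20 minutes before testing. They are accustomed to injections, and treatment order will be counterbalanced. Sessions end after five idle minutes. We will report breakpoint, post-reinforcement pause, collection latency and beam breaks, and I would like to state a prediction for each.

Injection stress is the first thing many people would raise, but your mice are used to the needle and receive it in both conditions.

What matters more is that your list mixes things the animals have been taught with things they do unbidden. These can part company when dopamine receptors are only modestly blocked. The likely, though unproven, reason is that an action rehearsed for weeks in response to a cue becomes hard to disrupt, while spontaneous movement gains no such protection.

Your first three measures all fall on the taught side, including collection latency, despite its reputation as a motor control. Only the beams capture untrained movement. Sulpiride reaches the brain poorly and your delay is short, so it is tempting to predict no change anywhere. That would underestimate the effect on locomotion, and could lead you to dismiss a real decline as noise.

Register two separate predictions. Expect little or no change in breakpoint, pause or latency, but expect lower beam-break rates at both front and rear. A drop approaching 30% is a fair guide, although that size rests on limited evidence. Specify that each beam's count will be divided by session duration and analysed on its own. State in advance, too, that reduced activity with preserved performance will be read as an active drug affecting movement, and that your follow-up will be a longer delay, such as 40 minutes, before any higher dose.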